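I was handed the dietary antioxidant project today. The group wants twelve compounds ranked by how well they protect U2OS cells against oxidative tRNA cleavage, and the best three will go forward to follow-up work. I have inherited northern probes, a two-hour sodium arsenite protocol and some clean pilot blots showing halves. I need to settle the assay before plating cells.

My ranking needs cleavage that an antioxidant can prevent. Arsenite-induced cutting persists despite N-acetylcysteine (NAC), so good compounds could look useless. Arsenite only releases RNases from RNH1, while peroxide only inhibits RTCB ligase and gives few halves. Menadione does both, and NAC abolishes its effect.

I will therefore use 100 µM menadione for two hours, alongside vehicle, 5 mM NAC, and menadione plus NAC. Published experience is mixed, and NAC can react with menadione itself, so I will verify rescue here, including with a non-thiol antioxidant, before ranking anything.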